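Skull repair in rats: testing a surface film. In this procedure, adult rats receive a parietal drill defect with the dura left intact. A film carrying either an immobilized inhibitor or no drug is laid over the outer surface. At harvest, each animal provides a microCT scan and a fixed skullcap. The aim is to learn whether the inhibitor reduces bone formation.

1. Map which tissues the film contacts, because only those are directly treated.
2. On central sections including flanking bone, trace new outer, leading-edge and dural bone separately. Pooled microCT dilutes local losses with untreated and old bone.
3. Compare per-animal areas at the contacted sites as the prespecified primary outcome, since the effect belongs there. Unreached sites provide an internal comparison.
4. Measure each site's share in control rats. The dural surface supplies roughly 60% of new bone in small mouse defects, but rats may differ.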